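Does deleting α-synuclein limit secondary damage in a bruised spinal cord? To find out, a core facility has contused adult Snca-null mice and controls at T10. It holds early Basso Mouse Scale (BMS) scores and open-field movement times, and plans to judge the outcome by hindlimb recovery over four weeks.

Walking requires surviving circuitry plus drive. Injury probably uncovers weak dopamine drive in nulls, which can lag about two BMS points despite better axon sparing and normal activity. Withholding dopaminergic drugs leaves this hidden, whereas stimulating receptors changes drive while anatomy stays fixed.

Therefore, on days 7 and 14, score both genotypes blind before and 15 minutes after the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally). Compare after-minus-before changes. Transient gains exclusive to nulls, without increased activity, suggest underdriven circuits. Evidence is slight, so check against vehicle and assess protection histologically.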